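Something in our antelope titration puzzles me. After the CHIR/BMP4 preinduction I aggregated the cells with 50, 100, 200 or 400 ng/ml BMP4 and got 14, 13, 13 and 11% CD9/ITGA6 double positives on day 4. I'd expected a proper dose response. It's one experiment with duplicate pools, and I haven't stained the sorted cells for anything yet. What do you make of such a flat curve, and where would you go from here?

Most likely all four doses exceed what the cells need. A CHIR/BMP4 preinduction may supply enough, and in some lines further BMP4 suppresses induction, so your best dose could be zero. Or competence after preinduction may simply set the ceiling. You can't tell which from 14 versus 11% in one experiment.

The other possibility is that your gate isn't specific, since pluripotent cells can also express CD9 and ITGA6. Stain sorted positives and negatives for SOX17, TFAP2C and SOX2, or use qPCR and add NANOS3. Germ cells should be SOX2 low and positive for the others.

Then repeat twice with the same preinduction and 0, 5, 15, 50 and 200 ng/ml, plus an arm with no BMP4 and 500 nM LDN193189, counting positives per aggregate. Treat zero as a candidate condition, and set gates with undifferentiated cells and staining controls. If only the inhibitor removes the population, endogenous or carried-over BMP is enough. If it survives, recheck identity. If identity holds, use the lowest dose giving the best percentage and yield, even zero, and vary preinduction length next.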